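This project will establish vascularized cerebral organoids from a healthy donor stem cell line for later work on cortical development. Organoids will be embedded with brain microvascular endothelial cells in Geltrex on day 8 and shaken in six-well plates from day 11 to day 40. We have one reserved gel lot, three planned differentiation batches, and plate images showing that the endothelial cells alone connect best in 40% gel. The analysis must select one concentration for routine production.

Network scores from gel alone do not predict networks on organoids, because the droplet is a temporary carrier. As it degrades, endothelial cells reach the expanding tissue, connect on its surface and grow inward. The plate images will therefore exclude no concentration.

The default will be 80%, prepared from 20 µL of Geltrex and 5 µL of suspension containing 50,000 cells. Comparators will be 70% and 90%, also at 2,000 cells per µL. We omit 60% because such droplets break easily despite their better branching, and 95% because its vessels tend to be sparse and discontinuous.

Every group will undergo routine transfers and shaking. We will report intact droplets as a fraction of all those embedded, by batch, and track droplet area, since denser gel delivers cells later. Day 40 outcomes will be CD31-positive coverage, junction density, free ends and ingrowth in sections.

We will adopt a lower concentration only if networks at 80% are inadequate and the softer droplets survive. Breakage rates are not established, so none is assumed. These outcomes cannot demonstrate perfusion or barrier tightness.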